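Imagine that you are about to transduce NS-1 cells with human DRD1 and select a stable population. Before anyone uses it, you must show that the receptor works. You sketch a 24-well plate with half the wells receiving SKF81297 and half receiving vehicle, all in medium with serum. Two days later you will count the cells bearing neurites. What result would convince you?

You are hoping for round cells on one side and neurites on the other. But a working receptor gives you neurites on both sides. NS-1 cells manufacture dopamine, and once they carry D1, they stimulate themselves. Seeing little difference, you might throw away a perfectly good line.

So take away their dopamine. Add 10 µM reserpine to both halves of the comparison. The spontaneous growth is inhibited, the receptor remains available, and 10 µM SKF81297 brings the neurites back within 48 hours. Save a few wells for untreated parental and untreated transduced cells, so you can see the background itself.

You can also maintain and plate the cells in 10 µM haloperidol, rinsing it away thoroughly the day after plating. They sprout once that antagonist is gone, so you still need reserpine.

What if you add a quick cAMP measurement? Run it with and without reserpine. If reserpine lowers the baseline and preserves the response, keep it, and if it changes nothing, leave it out. For your neurite plate, call the receptor functional when SKF81297 plus reserpine clearly exceeds reserpine plus vehicle.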